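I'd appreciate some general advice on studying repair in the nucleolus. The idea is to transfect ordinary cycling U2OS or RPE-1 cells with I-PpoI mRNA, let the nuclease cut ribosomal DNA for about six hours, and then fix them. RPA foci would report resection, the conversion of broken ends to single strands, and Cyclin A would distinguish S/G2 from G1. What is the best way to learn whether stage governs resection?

The six-hour wait is what catches my eye. With this mRNA, both lines resect chiefly in S/G2 during the first two hours, but G1 cells are starting by around four, particularly in RPE-1. Your only sample would come after the distinction has begun to fade.

Fix sister coverslips at two and six hours, and add γH2AX staining to identify damaged cells. Count RPA foci in and around their nucleoli, then compare Cyclin A-positive with negative cells, using inactive nuclease for each group's baseline. You need damage in both groups and RPA in at least one, so improve delivery or wait slightly longer if those are missing. If the groups are equally positive at two hours, try one hour.

"Why do the G1 cells join in, and would the reason change what I do?"

The cause is still open. Repeated cutting might leave persistent breaks that even G1 cells eventually resect, or G1 resection might just be slower. Early sampling works in both cases. Take the two-hour sample, and if the gap narrows afterward, draw your conclusion from it and report late G1 foci on their own.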